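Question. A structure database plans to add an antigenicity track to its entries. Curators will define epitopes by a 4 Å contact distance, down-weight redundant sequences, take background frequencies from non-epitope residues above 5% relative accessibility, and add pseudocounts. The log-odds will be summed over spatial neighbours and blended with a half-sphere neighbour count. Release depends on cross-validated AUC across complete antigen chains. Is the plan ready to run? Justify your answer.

Model answer. The population used to define a negative is narrower than the population on which success will be judged. Restricting controls to those that resemble the cases cancels whatever made the other controls different. That is useful for isolating a specific preference, but a predictor may have been getting much of its accuracy from the cancelled difference.

In this plan the excluded controls are buried residues, which return as negatives when complete chains are scored. An unfiltered table largely records how surface composition differs from core composition. At a 5% cutoff, expect the summed score to lose a few hundredths of AUC. Refitting with the neighbour count does not recover all of it, so the curators could reject a track that would have met their standard.

The plan needs one change before it runs: since every residue is evaluated, the background must include the buried ones. Count all residues beyond 4 Å from the antibody, and calculate L = log[p_epitope/p_background] for each amino acid within training folds split by homology. Retune the radius, which is likely to settle near 22 Å, and the weight on the neighbour count. If the curators still favour their cutoff, they should run both tables on identical folds, average the per-antigen AUCs within families, and adopt the filtered table only if it wins when paired by family.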